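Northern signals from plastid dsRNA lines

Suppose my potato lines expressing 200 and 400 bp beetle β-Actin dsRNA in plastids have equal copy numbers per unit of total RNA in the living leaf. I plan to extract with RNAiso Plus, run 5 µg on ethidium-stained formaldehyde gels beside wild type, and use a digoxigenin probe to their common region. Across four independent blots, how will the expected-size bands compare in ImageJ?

Let's follow one molecule of each length from leaf to image. The 400 bp RNA has twice the mass, but our probe sees only the shared region, so each molecule offers the same target and collects about the same amount of digoxigenin. Equal copy numbers should therefore give equal signals unless a step treats the lengths differently.

Could extraction do that? Acid phenol removes DNA from the aqueous phase, so we might worry about losing duplex RNA too. But these reagents generally recover short dsRNA, and both lengths precipitate well in isopropanol with abundant leaf RNA as carrier. To create a twofold difference, we would have to lose half of one species relative to the other, which seems unlikely over this narrow size range.

Next we consider denaturation, since a strand still paired with its partner cannot bind our probe. The longer duplex is somewhat more stable, but melting temperature changes by only a few degrees between 200 and 400 bp at similar base composition. Thorough heating in formamide and formaldehyde should open both, and formaldehyde hinders reannealing. Mild heating could leave both underdetected, so we should heat well and chill promptly.

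Finally, we have the gel and transfer. The shorter RNA diffuses more and may be retained a little differently, but both sizes transfer readily to charged nylon. A broader band could look fainter at its centre while containing the same total signal.

So we expect bands of roughly equal integrated intensity, with the 200-nucleotide band running further and no corresponding band in wild type. Using unsaturated exposures, background subtraction and normalisation to the ethidium-stained rRNA, the 400-to-200 ratio should sit near one across the four blots, with scatter of roughly a few tens of percent. We should not divide the signals by RNA length.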